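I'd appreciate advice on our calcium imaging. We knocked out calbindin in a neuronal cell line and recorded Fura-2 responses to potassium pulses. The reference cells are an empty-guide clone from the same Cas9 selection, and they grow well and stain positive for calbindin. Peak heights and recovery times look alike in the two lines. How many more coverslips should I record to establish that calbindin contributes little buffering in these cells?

Hold off on recording and thaw the unedited line. Positive staining does not establish normal abundance, and a selected clone can fall well below its parent, though nobody knows how commonly. If yours did, both lines have little calbindin buffering, and extra coverslips will only sharpen a misleading comparison.

Make a standard curve from diluted unedited lysate and read several reference clones against it on the same western, adjusting for loading. Image those nearest the unedited level, together with unedited and knockout cells. Similar traces speak to calbindin's usual role only once that level is confirmed.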